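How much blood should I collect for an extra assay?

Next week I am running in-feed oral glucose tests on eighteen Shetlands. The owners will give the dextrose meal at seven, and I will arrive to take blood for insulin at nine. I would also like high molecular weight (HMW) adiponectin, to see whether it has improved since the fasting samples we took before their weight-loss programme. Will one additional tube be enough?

You could end up crediting weight loss for an increase caused by that morning's dextrose. HMW adiponectin can climb by around 20–50% in the two hours after the meal, although total adiponectin barely moves. Your nine o'clock values would not be comparable with the earlier fasting ones.

One tube should do, but arrive earlier and fill it immediately before the ponies eat. Match the original fasting conditions, with at least three hours off hay and concentrates. Then draw again at nine for insulin and glucose. Ponies vary too much for a fixed correction afterwards.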